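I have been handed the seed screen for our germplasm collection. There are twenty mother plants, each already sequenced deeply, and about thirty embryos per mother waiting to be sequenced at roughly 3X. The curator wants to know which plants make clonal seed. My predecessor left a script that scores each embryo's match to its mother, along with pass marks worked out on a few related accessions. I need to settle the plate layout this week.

What would a true clone of each mother score? The inherited pass marks cannot tell me. Some genotypes mismatch their own DNA at low coverage enough to mimic paternal alleles, even when ploidy, depth and kit match those of their relatives. I could report an apomict as entirely sexual. Nobody knows how common this is, so I will check all twenty.

That means reserving wells for one to three libraries of each mother's DNA, processed beside her embryos at 3X. Downsampling her deep reads would be cheaper, but would miss variation between libraries.

I will score homozygous and heterozygous maternal sites separately, requiring at least 50 of each, and plot the replicates by mother before pooling anything. Mothers that agree can share fifth-percentile cutoffs from the controls, adjusted for coverage if needed. Any low group gets its own.

I also need sexual controls and known clonal embryos, since real clones can score slightly below replicates. Finally, I will hold back seeds from this harvest so that I can check odd families by flow cytometry.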